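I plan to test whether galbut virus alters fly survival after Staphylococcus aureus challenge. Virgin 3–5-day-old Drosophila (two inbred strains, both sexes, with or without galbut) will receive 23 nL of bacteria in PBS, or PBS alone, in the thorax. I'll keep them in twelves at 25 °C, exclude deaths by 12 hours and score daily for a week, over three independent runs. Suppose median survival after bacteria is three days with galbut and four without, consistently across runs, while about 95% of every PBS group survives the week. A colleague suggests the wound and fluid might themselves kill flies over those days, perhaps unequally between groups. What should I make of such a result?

The colleague's suggestion can be weighed directly, because the PBS groups receive the same thoracic wound and the same 23 nL of fluid, in each strain, sex and virus status. For injury to shift the median from four days to three, it would have to kill a substantial share of galbut flies within the first few days. Instead, about 5% of every PBS group dies over the entire week, which is less than one fly per vial of twelve. That is far too little, and it shows no imbalance between groups. A wound might matter more when bacteria are present, but a galbut-dependent difference of that kind would still be part of the response to the challenge.

The 12-hour exclusion could bias the comparison if it removed many more flies from one group. With medians of three to four days, such early deaths should be few and mostly due to handling, and reporting their numbers by group will settle the point.

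Daily scoring makes the medians coarse, since a shift of several hours can move a median across a scoring boundary. The true gap could therefore be somewhat smaller or larger than one day. Its recurrence across three runs supports the direction, and the full survival curves will give a better estimate of its size.

The result should be taken as evidence that galbut-infected flies die modestly sooner after S. aureus challenge under these conditions, and the PBS controls rule out the injection alone as a meaningful explanation. The effect is best reported as a hazard ratio, allowing for run and vial and showing each strain and sex. Survival alone does not reveal whether the virus weakens control of bacterial growth or lowers tolerance of a given burden, which bacterial counts over the first day or two would help distinguish.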